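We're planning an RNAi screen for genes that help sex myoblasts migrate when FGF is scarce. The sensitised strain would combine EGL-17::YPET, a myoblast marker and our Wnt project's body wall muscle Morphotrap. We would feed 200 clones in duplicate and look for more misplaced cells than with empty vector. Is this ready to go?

Your whole screen depends on a shortage created by a tool validated for something else. Tag compatibility doesn't ensure that such a tool removes its new target, and a background that was never weakened can look like a nicely mild one.

That is what you would get. Morphotrap captures no visible EGL-17::YPET, for reasons unknown, and migration stays normal. Genes needed only under shortage would probably be missed.

Rebuild the strain with single-copy EGL-15(5A), the ligand's receptor isoform, in body wall muscle. Verify that ligand collects on muscles near the source only with this sink, and that correctly positioned myoblasts contain less than stage-matched controls do. Depletion is partial and misplaces about half the cells, so measure that baseline on empty vector, and score enough cells per clone to detect a rise above it.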